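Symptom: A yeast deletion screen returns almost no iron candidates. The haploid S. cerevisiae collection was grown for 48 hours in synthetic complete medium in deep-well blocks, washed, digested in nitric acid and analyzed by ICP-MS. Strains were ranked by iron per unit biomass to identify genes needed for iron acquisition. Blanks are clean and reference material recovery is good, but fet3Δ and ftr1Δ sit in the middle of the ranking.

Fix: Reselect strains on high molybdenum, keeping any with low iron or low copper as well. In nutrient-sufficient medium, an uptake defect can raise Mo by a fifth to twofold while Fe, Cu, Co, Mn and Zn look normal. Neither iron nor compensating metals will then reveal it. That profile has only one screen behind it, and other labs do see Fe or Cu fall, so use all three criteria.

1. Validate locally. Check that your medium supplies enough molybdate to quantify in cells. Confirm that fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type gain Mo with your harvest time and washes, and inspect their Fe and Cu.
2. Collect Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied. Aim for four cultures per strain, since single cultures may lose about half the hits.
3. Correct for biomass and plate. Compute Z = (strain value − reference median) / robust standard deviation.
4. Start with cutoffs of +3.5 for Mo and −3.5 for Fe or Cu. Tune them by control recovery and false discovery rate. Expect a few dozen Mo hits across the genome.
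5. Sort provisionally. High Mo, alone or with low Fe or Cu, points first to iron uptake, iron handling or copper supply. Accompanying low K and Mn suggest mitochondrial dysfunction, the main alternative. Low Mg, P and Co suggest a vacuolar ATPase defect.
6. Before investigating molybdate or sulfate transport, measure growth under iron chelation and iron-regulon induction. Test whether extra iron or copper restores growth and normal Mo. Check glycerol growth with and without the supplements, and record spent-medium pH, since acidification might promote molybdate adsorption.

Limits: Mo only nominates candidates. Some mitochondrial and general transcription mutants also raise it alone, and many iron-related deletions leave it unchanged. Do not assume it works in buffered or iron-poor media.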